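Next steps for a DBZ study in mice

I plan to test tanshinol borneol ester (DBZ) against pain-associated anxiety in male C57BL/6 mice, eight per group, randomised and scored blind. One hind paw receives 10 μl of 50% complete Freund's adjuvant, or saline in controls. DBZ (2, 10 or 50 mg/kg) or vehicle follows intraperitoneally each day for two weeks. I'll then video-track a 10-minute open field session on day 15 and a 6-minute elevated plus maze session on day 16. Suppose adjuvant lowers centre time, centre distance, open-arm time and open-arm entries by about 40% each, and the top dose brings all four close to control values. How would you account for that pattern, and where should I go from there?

Both tests set a mouse's urge to explore against its avoidance of exposed spaces, and persistent paw inflammation shifts the balance towards avoidance. Could a sore paw or the drug simply be changing how much the mice walk? Two weeks after this small, one-sided injection, mice generally remain hypersensitive but cover fairly normal distances. Slower walking would also cut distance and entries more readily than time spent in exposed areas, yet both time measures fall just as far. Sedation would be unlikely to restore all four, and total distance and closed-arm entries from your existing tracks would reveal any marked stimulation.

I would read the pattern as adjuvant-induced anxiety-like behaviour that DBZ at 50 mg/kg largely prevents or relieves. It could do so by reducing inflammation and pain, by acting on anxiety circuits, or both.

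Next, replicate the dose response while measuring paw swelling, von Frey thresholds and heat sensitivity. Then test DBZ in a pain-free anxiety model, such as restraint stress, and examine inflammatory and synaptic markers in the amygdala and anterior cingulate cortex.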